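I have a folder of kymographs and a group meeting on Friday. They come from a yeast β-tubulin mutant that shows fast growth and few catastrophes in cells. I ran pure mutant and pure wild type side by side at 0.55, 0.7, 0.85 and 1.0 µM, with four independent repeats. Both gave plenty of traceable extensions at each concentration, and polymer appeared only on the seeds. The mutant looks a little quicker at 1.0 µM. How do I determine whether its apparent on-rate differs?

A quick ratio taken at 1.0 µM would confuse a difference in speed with a difference in on-rate. Net growth reflects both subunit addition and loss, so you need its dependence on concentration.

A cellular phenotype like yours can mean that a mutant assembles in solution at ordinary loadings. When that happens, one searches lower concentrations and, if none works, blends it with wild type. Your pure mutant gave traceable growth at all four concentrations, with polymer confined to seeds, so the standard comparison applies.

1. Check the pixel size and frame interval, and use the same rules for selecting plus-end growth episodes in both sets of kymographs.

2. Divide the length gained in each episode by its duration, and express the rate in µm/h.

3. Average the rates for each protein at each concentration within each repeat. Keep the repeats separate, because microtubules in one chamber share any pipetting or temperature error.

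4. Plot those means against concentration and check that the trend is roughly straight. Fit v = kC − b to each series, where v is growth rate and C is tubulin concentration. You will have four slopes per protein.

5. Subtract the wild-type slope from the mutant slope within each repeat, and report the mean difference with its confidence interval. Also give the slope ratio, which estimates the fold change in apparent on-rate.

6. Show the paired rates at each concentration. You can report b/k as the apparent critical concentration, but note that it comes from a long extrapolation.

If the mutant slope is reliably steeper, you have evidence for a higher apparent on-rate. If the interval includes zero, say how large a difference it still allows. A mutant can grow faster in cells yet behave like wild type when purified, so that outcome would not mean your assay failed.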